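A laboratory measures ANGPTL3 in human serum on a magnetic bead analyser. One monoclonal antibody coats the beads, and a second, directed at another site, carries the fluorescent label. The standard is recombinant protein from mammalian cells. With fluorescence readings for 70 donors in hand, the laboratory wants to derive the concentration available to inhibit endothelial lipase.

Put the same monoclonal on both bead and label. To see why, let M be monomer mass and T be trimer mass. Two different antibodies give a signal of aM + bT, where a and b are response factors. The standard is mostly active trimer, but serum appears to contain mostly inactive full-length monomer, so aM inflates the estimate, probably more than twofold. With identical antibodies, capture occupies the monomer's only epitope, making a zero. Verify this in size-fractionated serum: spiked trimer should raise the early peak, while spiked monomeric mutant should add almost nothing.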